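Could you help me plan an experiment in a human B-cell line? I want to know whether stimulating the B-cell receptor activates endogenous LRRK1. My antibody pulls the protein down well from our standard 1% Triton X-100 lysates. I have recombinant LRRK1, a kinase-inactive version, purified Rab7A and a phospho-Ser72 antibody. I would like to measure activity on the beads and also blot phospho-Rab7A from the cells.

The natural first move is to keep the buffer that already gives a good pull-down. However, LRRK1 comes out of Triton in normal amounts with low activity. Either 0.3% CHAPS or 1% digitonin keeps it closer to recombinant enzyme, and I would use CHAPS because it is cheaper.

1. Make 50 mM HEPES pH 7.4, 0.3% (w/v) CHAPS, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate. Add 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors fresh.
2. Prepare resting and receptor-stimulated cells. For an activation control, serum-starve overnight, if your line tolerates it, then give 160 nM PMA for 30 minutes.
3. Lyse the pelleted cells on ice for 10–20 minutes. Spin at 11,000–21,000 × g for 10 minutes at 4 °C.
4. Capture with your antibody, starting with 1 mg of lysate for two hours in the cold.
5. Give the beads two washes in HEPES buffer containing 500 mM NaCl, one with 150 mM NaCl and one in kinase buffer, all without Triton.
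6. React with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate at 30 °C for 30 minutes.
7. Blot for phospho-Ser72, Rab7A and LRRK1, then compute (phospho-Rab7A / total Rab7A) / LRRK1 signal. Your inactive kinase sets the background.

This advice rests on little evidence, all from overexpression in HEK293 cells. Before the full experiment, split one culture between the detergents and compare each with your recombinant enzyme. If plentiful kinase gives a feeble signal, question the detergent before the biology.

For your cellular blots, lyse a separate aliquot in Triton. Expect CHAPS or digitonin to give about half the total and phosphorylated Rab7A, so only compare raw bands from the same detergent.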